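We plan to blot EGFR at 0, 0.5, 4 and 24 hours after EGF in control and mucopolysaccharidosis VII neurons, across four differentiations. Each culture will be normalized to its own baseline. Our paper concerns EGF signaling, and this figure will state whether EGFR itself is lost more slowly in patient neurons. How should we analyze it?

Unequal starting abundance is handled by your baseline normalization. Following a lone receptor can be risky, because cargoes take different paths and may fail independently. These neurons can clear EGFR while an enzyme-correctable defect strands the coxsackievirus and adenovirus receptor, probably through its lipid-raft entry. That only deceives someone who extends the result to other cargoes, however. Your statement concerns EGFR in the very cells you are measuring, so one receptor is sufficient.

Proceed as planned. Calculate percent remaining as 100 × (EGFR/actin at each time) ÷ (EGFR/actin at baseline). Compare the time courses with differentiation as the unit of replication, and report the difference between patient and control with its confidence interval.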